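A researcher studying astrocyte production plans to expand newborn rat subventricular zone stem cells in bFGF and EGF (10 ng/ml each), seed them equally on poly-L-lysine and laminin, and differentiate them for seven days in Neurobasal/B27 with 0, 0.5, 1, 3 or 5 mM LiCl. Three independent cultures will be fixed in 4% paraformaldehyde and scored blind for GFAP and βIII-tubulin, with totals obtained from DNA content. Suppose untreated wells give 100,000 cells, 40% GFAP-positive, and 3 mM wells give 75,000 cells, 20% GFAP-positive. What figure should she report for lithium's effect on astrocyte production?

It helps to convert the percentages into cells, because lithium has changed the denominator too. Untreated wells contain 40,000 GFAP-positive cells and 60,000 others. At 3 mM there are 15,000 GFAP-positive cells and, again, 60,000 others. With equal seeding, those yields are directly comparable.

I did consider whether a week of lithium simply kills cells. Indiscriminate loss of a quarter would leave 30,000 astrocytes, still at 40%, and only 45,000 other cells, which is not the pattern here. For death alone to explain it, lithium would have to remove about five in eight astrocytes with no net loss of anything else. Endpoint counts cannot strictly exclude that, but 3 mM is commonly tolerated by neural cultures, and reduced generation or proliferation of the astrocyte lineage is likelier. Cleaved caspase-3 staining during the week would be useful if she wants to claim a specific mechanism.

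DNA content could also shift with cell-cycle distribution. However, even an extra tenth of cells sitting in G2 would inflate the treated total by only about 10%, moving the estimated reduction by roughly three points. That is small beside this effect.

She should report about 62.5% fewer GFAP-positive cells per well at 3 mM after seven days, from 40,000 to 15,000, or 37.5% of the control yield. Alongside that, she should give the fall in GFAP-positive share from 40% to 20% and the 25% fall in total cells. Quoting only the halved percentage would understate the reduction in net astrocyte production.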